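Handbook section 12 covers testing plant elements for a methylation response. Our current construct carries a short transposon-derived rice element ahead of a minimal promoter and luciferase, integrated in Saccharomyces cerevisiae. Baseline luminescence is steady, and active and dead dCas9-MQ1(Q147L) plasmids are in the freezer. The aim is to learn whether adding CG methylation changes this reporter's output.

1. Check the host. Agroinfiltrated leaves may methylate a reporter themselves, masking added methylation and making a demethylase necessary. This yeast has no DNA methylation, so proceed with the methyltransferase alone.

2. Compare central and terminal guides individually with scrambled across at least eight colonies, because position and colony can both matter.

3. Divide the active enzyme's targeting/scrambled ratio by the dead enzyme's to discount binding. Values above one indicate activation, and values below one indicate repression.

4. Confirm editing by bisulfite sequencing. Restrict negative conclusions to yeast, which lacks plant regulators.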